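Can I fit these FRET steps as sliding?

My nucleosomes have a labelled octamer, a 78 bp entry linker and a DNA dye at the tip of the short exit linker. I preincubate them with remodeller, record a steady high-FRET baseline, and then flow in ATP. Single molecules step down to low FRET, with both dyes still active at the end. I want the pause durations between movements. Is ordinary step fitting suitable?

Ordinary fitting treats FRET changes as sliding, which can mislead when an internal entry-side dye obstructs movement into the core. Binding alone can also give about half the rise there, with equally frequent resets. Evidence is mixed, so anyone using that design should check labelled against unlabelled sliding on a gel and record without ATP.

Your dye is on the exit side and moves away from the core, and your enzyme-only baseline is steady. Go ahead: locate the steps, collect the intervening dwell times and fit their distribution.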